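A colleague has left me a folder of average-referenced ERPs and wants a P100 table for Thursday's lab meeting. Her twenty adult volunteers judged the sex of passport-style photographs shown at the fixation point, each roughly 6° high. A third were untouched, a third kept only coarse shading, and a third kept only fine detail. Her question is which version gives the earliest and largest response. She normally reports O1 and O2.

Those fine-detail faces could turn O1, O2 and Oz negative just when I want a positive peak, making a maximum meaningless. I'll measure all versions at PO7 and PO8. Since this doesn't happen in every lab, I'll first check polarity at all five sites for each version separately, as a combined average could bury a flip. I can't presume that the high-pass peak is earlier, later, smaller or larger. One shared window must comfortably contain all three peaks, so I'll try 60 to 140 ms and stretch it if necessary.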